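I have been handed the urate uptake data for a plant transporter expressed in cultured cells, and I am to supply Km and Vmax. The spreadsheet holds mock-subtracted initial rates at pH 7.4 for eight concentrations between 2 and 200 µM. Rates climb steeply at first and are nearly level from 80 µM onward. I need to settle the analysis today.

Do I have enough concentration range? With SVCT1 I would need millimolar urate, which is hard to dissolve at neutrality. I would then verify with tracer that its five-minute uptake remains roughly unchanged at pH 10, and run the curve there.

This carrier, though, levels off by 80 µM, comfortably within the soluble range. I already have saturation, so changing buffer gains nothing. I will fit the existing rates to v = Vmax × S/(Km + S), inspect the residuals, and report both constants at pH 7.4 with confidence intervals.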